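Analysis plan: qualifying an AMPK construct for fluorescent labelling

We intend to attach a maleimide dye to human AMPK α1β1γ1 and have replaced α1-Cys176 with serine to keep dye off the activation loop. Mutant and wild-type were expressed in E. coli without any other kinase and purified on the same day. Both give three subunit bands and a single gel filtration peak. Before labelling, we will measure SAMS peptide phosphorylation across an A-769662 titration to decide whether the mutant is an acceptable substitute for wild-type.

The deciding comparison will use proteins with matched phosphorylation, which parallel purification does not ensure. In E. coli, wild-type autophosphorylates β1-Ser108 on roughly half or more of its molecules, despite lacking Thr172 phosphorylation. C176S is expected to have no detectable pSer108. Because this phosphate stabilises the drug pocket between the kinase domain and the β subunit, a sound mutant could fail a direct A-769662 comparison.

1. Confirm that the replaced cysteine lies two residues after the threonine conventionally called Thr172.

2. Blot equal amounts of both untreated proteins for total α1, total β1, pThr172 and pSer108, with CaMKK2-treated wild-type as a positive control. Expect matching subunit totals, no pThr172 in either untreated sample, and pSer108 in wild-type alone.

3. Assay untreated C176S with vehicle, AMP, A-769662 and both activators together. Synergistic activation by the pair indicates a functional enzyme, even if the drug alone does little.

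4. Treat both proteins with CaMKK2 and MgATP. This phosphorylates Thr172 and allows Ser108 autophosphorylation. Sample over time and choose an incubation at which both sites have reached a plateau in both proteins. If an unphosphorylated comparison is needed, dephosphorylate both instead.

5. Confirm occupancy by mass spectrometry where possible, since the nearby substitution could alter pThr172 antibody binding.

6. Run the titration on the matched proteins. After CaMKK2 treatment, C176S should respond to A-769662 and AMP separately. Base acceptance on these curves, and use the same treatment when later comparing labelled with unlabelled mutant, so that missing phosphate is not blamed on the dye.

Evidence for this effect is limited to bacterially expressed α1β1γ1, and wild-type occupancy may vary with culture conditions. We will therefore measure it in our own batches and check any further cysteine replacement separately.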